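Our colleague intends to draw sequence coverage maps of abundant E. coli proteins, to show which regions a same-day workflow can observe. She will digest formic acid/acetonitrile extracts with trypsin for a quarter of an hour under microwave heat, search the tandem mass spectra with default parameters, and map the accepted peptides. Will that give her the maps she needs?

Her maps could show gaps created by the search. The default two missed cleavages hides peptides with more uncut sites, and in such digests five typically identifies two to three times as many peptides.

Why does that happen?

Many peptides retain three to five sites, and software never scores sequences beyond its limit. Why trypsin leaves them is unknown, although the hurried preparation may contribute.

She should start at five, compare limits from two upward on one run at a fixed 1% false discovery rate, and draw her maps where peptide counts plateau.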